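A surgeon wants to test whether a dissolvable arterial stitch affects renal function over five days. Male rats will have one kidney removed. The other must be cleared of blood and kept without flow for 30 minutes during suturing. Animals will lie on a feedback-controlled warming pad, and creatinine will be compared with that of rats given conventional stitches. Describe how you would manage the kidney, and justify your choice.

Model answer: Whole-body hypothermia is a familiar risk, but the controlled pad deals with it. The open decision is what will occupy the vessels once blood is gone. Tissue whose ion pumps are failing depends on the fluid around it, and an unbuffered salt solution probably favours swelling even in the cold. Reaching for chilled saline could therefore raise creatinine in both groups, hiding a small effect of the stitch or making sound suturing look poor.

In rats, cold saline can cause greater and more persistent injury than simply leaving the kidney warm and full of blood for 30 minutes. Using it at 15 °C rather than 4 °C makes little difference. I would flush with a preservation solution such as HTK, which injures less and performs best at 4 °C. Because laboratories report mixed results, I would first compare both fluids under identical surgery, alongside repair without flushing, measuring creatinine at baseline and on days 1, 3 and 5.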